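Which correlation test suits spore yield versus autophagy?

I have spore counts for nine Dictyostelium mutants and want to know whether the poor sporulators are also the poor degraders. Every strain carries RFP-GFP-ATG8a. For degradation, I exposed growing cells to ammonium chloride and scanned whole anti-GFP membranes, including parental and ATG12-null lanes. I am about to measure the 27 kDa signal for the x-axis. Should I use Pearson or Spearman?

Spearman suits a question about ranks, but check your x-axis first. Autophagy can release the two fluorophores as one piece of about 54 kDa, leaving nothing measurable at 27 kDa. You would then be correlating spores with noise.

Using background-corrected intensities, plot I54 / (I54 + I70), where I70 is the uncleaved reporter. Count 27 kDa GFP as additional product only if it is visible and autophagy-dependent. Because this behavior is known from just one construct and treatment, verify that your 54 kDa band contains RFP and diminishes in the ATG12-null lane.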